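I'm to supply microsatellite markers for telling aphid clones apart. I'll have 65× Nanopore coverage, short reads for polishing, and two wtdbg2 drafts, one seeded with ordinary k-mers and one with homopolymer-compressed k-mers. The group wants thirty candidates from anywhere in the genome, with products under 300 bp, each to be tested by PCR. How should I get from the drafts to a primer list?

I'll have two reconstructions of the same data, and I'm inclined to use just one. That can be costly when methods fail in different places, because the loser takes its own successes with it. These two seed types can recover different genes and break at different points, probably because they detect different read overlaps. For a reference genome, I'd compare BUSCO identifiers and consider merging.

But the loss matters only if I need the particular sequence that's lost, and here any thirty loci will do. Either draft should offer far more candidates than that, and a 300 bp product hardly needs long contigs. The weaker run may well hold unique genes without changing whether I can fill this order.

I'll take the draft with the better BUSCO score, polish it, and choose thirty repeats with unique flanks on separate contigs for PCR testing.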